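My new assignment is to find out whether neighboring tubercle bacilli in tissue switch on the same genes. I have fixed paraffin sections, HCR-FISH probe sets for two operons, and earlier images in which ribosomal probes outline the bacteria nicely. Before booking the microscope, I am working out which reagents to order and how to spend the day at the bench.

Probe entry matters most. Abundant rRNA can glow in a barely opened cell, but rare messages probably won't, and ordinary lysozyme protocols neglect the capsule and mycolates. My priority purchases are therefore the recombinant mycolate esterases lysin B and trehalose dimycolate hydrolase.

The day runs from outermost layer to innermost, at 37°C, with RNase inhibitor throughout (200 U SUPERase·In per 100 µL).

In the morning, rehydrated sections get an hour of amylase (1 µg/mL) with pullulanase (1:1000), 15 minutes of room-temperature SDS (1%), 10 minutes of proteinase K (10 µg/mL) and 40 minutes of achromopeptidase (30 U).

Around noon, 2.5 minutes of HCl (0.2 M) precedes two hours of lysin B (1.5 mg/mL) plus hydrolase (1 mg/mL).

Afterward, an hour of lysozyme (10 mg/mL) opens the exposed peptidoglycan. Finally, I retrieve for 15 minutes in 95°C Tris-EDTA, cool gently, wash and prehybridize without refixing.

This hasn't helped in every lab, so I'll first see whether it improves detection of a reliably expressed mRNA on adjacent sections.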